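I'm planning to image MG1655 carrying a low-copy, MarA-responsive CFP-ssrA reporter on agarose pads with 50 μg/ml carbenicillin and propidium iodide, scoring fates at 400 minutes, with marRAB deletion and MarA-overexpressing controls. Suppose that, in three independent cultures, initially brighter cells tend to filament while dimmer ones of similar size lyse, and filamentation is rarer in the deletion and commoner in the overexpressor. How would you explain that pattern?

Let's start with what separates the two fates. Carbenicillin inhibits the septal enzyme PBP3 at relatively low exposure, so cells elongate without dividing, while broader inhibition of wall synthesis causes lysis. MarA increases AcrAB-TolC efflux and reduces OmpF entry through micF, so we would expect cells with more MarA activity to experience less periplasmic drug.

Could brightness be reporting something else? Plasmid copy number, growth rate and degradation of the ssrA tag all affect CFP, and slow growth can itself delay lysis. To explain everything, though, those effects would also have to account for deletion and overexpression shifting fate in opposite directions. With the association also holding among similarly sized cells, they are more plausibly secondary contributors.

We should also ask whether filamenting means surviving. A filament that excludes propidium iodide at 400 minutes has an intact membrane, but could still lyse later. That limits a claim about recovery without changing the fates we scored.

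So we would explain the pattern as pre-existing variation in MarA activity biasing genetically identical cells towards filamentation and away from early lysis, probably through reduced drug entry and increased efflux. Claiming lasting survival would additionally require showing division after drug removal.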